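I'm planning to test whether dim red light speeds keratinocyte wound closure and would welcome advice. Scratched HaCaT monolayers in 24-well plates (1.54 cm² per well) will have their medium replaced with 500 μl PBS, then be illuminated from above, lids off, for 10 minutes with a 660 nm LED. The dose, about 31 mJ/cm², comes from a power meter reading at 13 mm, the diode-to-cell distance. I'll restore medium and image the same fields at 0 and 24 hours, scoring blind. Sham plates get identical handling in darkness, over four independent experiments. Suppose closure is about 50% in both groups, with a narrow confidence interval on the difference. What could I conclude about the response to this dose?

The obvious reading is that this dose has little or no effect on closure at 24 hours. With both groups near 50%, there was room to detect either faster or slower healing, and the matched sham, blind scoring and independent repeats make the comparison a fair one.

That reading would be undermined if the PBS absorbed much of the light, since the cells would then have received less than the meter indicated. However, 500 μl over 1.54 cm² is only about 3 mm deep, and PBS is essentially as transparent as water at 660 nm. Absorption over that depth is roughly 0.1%, and reflection at the surface removes about another 2%. You measured at the cell distance, the lids are off, and there is no phenol red or serum in the light path. The cells will therefore receive close to the stated dose, and losses this small could not explain a null result.

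The straightforward conclusion holds. A single 660 nm exposure of about 31 mJ/cm², delivered over 10 minutes, does not appreciably change HaCaT scratch closure at 24 hours under your conditions. Report the difference and its confidence interval, using the four experiments as the replicates, because the upper limit tells readers how large a benefit you can exclude. Other doses and repeated exposures remain separate questions, but for this dose you would have an informative negative result.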